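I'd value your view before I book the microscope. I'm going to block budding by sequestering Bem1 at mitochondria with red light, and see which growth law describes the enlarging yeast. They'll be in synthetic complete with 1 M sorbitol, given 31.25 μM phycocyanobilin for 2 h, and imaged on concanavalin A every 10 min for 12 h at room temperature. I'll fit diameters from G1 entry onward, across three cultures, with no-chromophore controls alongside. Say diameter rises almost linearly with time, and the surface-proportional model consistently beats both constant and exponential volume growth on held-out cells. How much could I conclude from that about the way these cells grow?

Let's put rough numbers on the three models. Suppose diameter goes from 5 to 12 µm over 12 h, so that area rises about sixfold and volume fourteenfold. Matching those endpoints, we predict a six-hour diameter of 8.5 µm for surface-proportional growth, 7.7 µm for exponential growth and 9.7 µm for constant volume growth. Those gaps are resolvable with about 70 frames per cell, so the comparison is meaningful.

Could extra genomes create the pattern? Blocking polarity doesn't block Start, so we should expect DNA replication in unbudded cells. The morphogenesis checkpoint then delays mitosis, though some cells may slip through and replicate again. One round offers at most a twofold increase in gene-limited capacity, whereas our volume growth rate rises about sixfold. We would need two or three rounds, paced to track area in most cells. That is unlikely with mitosis delayed, and sporadic escape would tend to give kinks and divergent tracks. Even if extra DNA helps sustain growth, the measured relation still holds.

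Could the medium run down and bend exponential growth into this shape? Roughly ten thousand cells reaching a picolitre each contain a few micrograms of dry matter, while 200 µl of medium with 2% glucose supplies 4 mg of sugar. At sparse imaging densities, we have ample margin.

So we can conclude that, under these conditions and over the observed sizes, volume growth is approximately proportional to surface area, with the radius advancing at a steady speed and growth per unit volume falling as one over the radius. That is consistent with limitation by uptake or wall expansion, although diameters alone can't identify the limiting process or establish the same law for dry mass or budding cells. Book the microscope, and report the radial speed and a freely fitted volume exponent, which should lie near two-thirds.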